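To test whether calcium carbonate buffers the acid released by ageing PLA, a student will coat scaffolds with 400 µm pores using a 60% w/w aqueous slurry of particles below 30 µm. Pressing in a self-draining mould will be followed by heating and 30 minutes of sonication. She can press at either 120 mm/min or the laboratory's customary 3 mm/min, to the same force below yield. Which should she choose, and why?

Model answer: Loose powder might be expected to distort the pH readings, but the sonication is there to remove it.

The options differ in how long a concentrated suspension spends under pressure with its liquid free to leave. As liquid goes, particles crowd together and resistance to flow rises steeply. Equal final forces can thus conceal very unequal amounts of material delivered.

Over a 5 mm stroke, her mould would drain for either 2.5 or 100 seconds. The slower setting gives a scarce coating, probably because the carbonate thickens before entering the PLA. With so little mineral present, she could underestimate the buffering that a proper coating provides.

She should choose 120 mm/min. Although the pores are over ten times the particle size, uptake depends on plunger speed and levels off only at about 100 mm/min. She should use displacement control, maintain that speed until the target force is reached, and then stop. A spare scaffold will reveal any overshoot, which she should remove by setting a lower trigger force, so that the whole stroke stays fast.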